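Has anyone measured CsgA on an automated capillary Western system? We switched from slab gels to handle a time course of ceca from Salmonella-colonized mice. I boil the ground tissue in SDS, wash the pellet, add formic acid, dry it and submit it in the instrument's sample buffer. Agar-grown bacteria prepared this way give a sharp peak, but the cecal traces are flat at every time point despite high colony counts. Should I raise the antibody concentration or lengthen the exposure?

Change the preparation first. One acid treatment usually breaks up curli from agar, but can leave curli from gut tissue almost entirely polymerized. Intact fibers cannot migrate as monomer in a capillary any more than in a slab, and your instrument offers no well to inspect.

Take the washed pellet from 50 mg of cecum and disperse it in 500 µL of 90% formic acid under a fume hood. Hold the whole suspension at −80°C for an hour, then freeze-dry it for 24 hours in equipment rated for acid. Do all of that three times, replacing the acid each time. Look for both monomer and dimer, using acid-treated purified curli to locate them, since apparent sizes can shift in capillaries.

The evidence is limited and comes from slab blots, so check on one. Run equal aliquots after zero, one and three rounds, with uncolonized cecum alongside, and transfer the wells too. Signal should leave the well and appear near 15–17 kDa and twice that. If it stays put, keep treating before you call any flat trace negative.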